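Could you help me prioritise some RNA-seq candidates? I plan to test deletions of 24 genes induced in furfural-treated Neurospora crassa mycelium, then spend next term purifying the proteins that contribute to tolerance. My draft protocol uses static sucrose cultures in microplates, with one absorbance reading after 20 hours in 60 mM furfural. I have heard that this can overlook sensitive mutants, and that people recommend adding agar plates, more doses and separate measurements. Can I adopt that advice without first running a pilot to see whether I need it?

Yes. In your organism, at your dose, a deletion can do roughly 40% worse than wild type on agar while showing no extra lag or inhibition in a static microplate. Your draft could therefore remove a good protein from next term's list. The wells may mostly report early growth, or the defect may need the harsher stress on agar, where that dose stalls wild type for nearly two days instead of a few hours. Either explanation leads to the same plan.

1. Put all 24 deletions and wild type through both formats, with replicates, at 0, 15, 30 and 60 mM. Some differences emerge only at moderate doses and others only at the top one.

2. Follow the agar colonies for several days. Record the lag, then measure extension after recovery. Divide each strain's treated rate by its untreated rate and compare that ratio with wild type's, so that ordinary slow growers do not mislead you.

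3. Replace the single absorbance reading with a curve. One suitable setup is 200 µl of Vogel's medium with 1.5% sucrose and 2 × 10^6 conidia/ml, unshaken at 34 °C. Read at 490 nm every 15 minutes for 20 hours against blanks containing matching furfural. Score lag and final growth separately.

4. Count germinated conidia at four and six hours, with and without 30 mM furfural. A germination effect can escape both growth assays.

5. Retain every strain that differs reproducibly on any measure. Its deletion is probably responsible, but before investing in purification, restore the gene and repeat the particular assay that exposed the difference.

Give priority to the proteins whose genes restore the wild-type response, including those found only on agar, and drop a candidate only when its deletion looks normal throughout.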